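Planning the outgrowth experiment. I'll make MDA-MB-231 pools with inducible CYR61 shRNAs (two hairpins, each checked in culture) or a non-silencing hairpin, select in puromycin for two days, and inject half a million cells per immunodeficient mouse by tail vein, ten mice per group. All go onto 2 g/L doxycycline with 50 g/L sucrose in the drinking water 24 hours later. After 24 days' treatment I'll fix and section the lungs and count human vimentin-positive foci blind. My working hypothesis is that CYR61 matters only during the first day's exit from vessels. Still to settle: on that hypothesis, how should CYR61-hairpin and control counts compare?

Your cells leave the flask uninduced, so all three pools should carry normal CYR61 into the vein, lodge in the lung equally and suffer similar heavy early losses. Leaky hairpin expression could change that, but it would have to remove a substantial share of the protein without doxycycline. That is unlikely with a well-behaved inducible vector, and comparing uninduced lanes with the control in your culture checks would reveal it.

The survivors then spend their first day crossing vessel walls with CYR61 intact. Once doxycycline is offered, the mice must drink, the hairpin must be expressed and existing message and protein must decay, so knockdown arrives roughly two to four days after injection. Some cells will still be inside vessels at 24 hours, but this lag covers most stragglers, and on your hypothesis the requirement has already passed.

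Each cell then dies, stays dormant or grows into a focus. Doxycycline can itself affect mitochondria and metalloproteinases, but all groups receive it with the same sucrose. Sectioning misses small foci more often than large ones, which affects the groups equally if outgrowth is equal. Vimentin is abundant in these cells and would have to nearly vanish for a focus to be lost at staining.

The remaining concern is that foci could grow from unsilenced cells left after the short selection. Two days of an effective puromycin dose kills most untransduced cells, and on your hypothesis the remainder have no advantage. They would not alter the prediction, although showing that CYR61 stays low in the final lesions would strengthen a null result.

You should therefore expect about the same number of foci with both CYR61 hairpins as with the control, and similar sizes. That would support CYR61 being dispensable for outgrowth, while demonstrating the early requirement takes knockdown induced before injection.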